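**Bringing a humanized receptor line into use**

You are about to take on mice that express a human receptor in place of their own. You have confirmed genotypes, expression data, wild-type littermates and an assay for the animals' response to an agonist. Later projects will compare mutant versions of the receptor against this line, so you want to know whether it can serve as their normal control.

1. Choose the agonist that mice themselves produce, because substitutes can miss a deficit.
2. Find a low dose that still works in littermates. This matters most, as a high dose can make a less sensitive line look normal.
3. Give each genotype vehicle, that dose and a fivefold higher one, to separate reduced sensitivity from failure to respond.
4. Test the genotype-by-dose interaction, since significance in just one genotype proves no difference.
5. Accept normal sensitivity to that agonist when submaximal responses agree. Until then, include wild-type littermates in every experiment.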